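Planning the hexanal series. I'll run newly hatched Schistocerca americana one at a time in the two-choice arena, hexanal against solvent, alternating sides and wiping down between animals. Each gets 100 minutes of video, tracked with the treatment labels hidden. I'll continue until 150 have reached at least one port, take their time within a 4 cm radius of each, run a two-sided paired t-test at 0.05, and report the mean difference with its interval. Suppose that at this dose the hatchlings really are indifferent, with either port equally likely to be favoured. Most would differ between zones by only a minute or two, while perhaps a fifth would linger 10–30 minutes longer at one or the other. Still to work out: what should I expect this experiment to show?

Each hatchling supplies one difference, hexanal time minus solvent time. Under true indifference these are symmetric about zero, with a narrow central peak and long tails from the animals that linger.

The tails are the thing to check, since they make the data far from normal. They would upset the t-test if they were strongly one-sided or if the sample were small. Here there should be about 30 lingerers among 150 animals, each equally likely to favour either port, and the recording length limits how extreme any one can be. The mean will therefore be close to normally distributed, and the false-positive rate will stay near 5%. Lingerers enlarge the estimated standard error along with the scatter of the mean, so the test allows for them.

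Stopping at 150 responders introduces no bias, because the rule depends on neither the port chosen nor the running p-value. The estimate simply applies to hatchlings that reach a port.

For rough precision, a fifth of the animals differing by around 20 minutes and the rest by one or two gives a standard deviation of about 9 minutes. Dividing by the square root of 150 gives a standard error near 0.75 minutes, and a 95% interval extending about 1.5 minutes either side of the observed mean. Individual videos will sometimes look like strong attraction or avoidance, but these will fall on both sides and largely cancel.

I should expect a mean difference near zero, usually within a minute or so, with an interval that includes zero and a nonsignificant test about 19 times in 20. The remaining one in 20 would be a chance positive in either direction. The likely report is no detectable preference at this dose, with average shifts larger than roughly two minutes ruled out.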